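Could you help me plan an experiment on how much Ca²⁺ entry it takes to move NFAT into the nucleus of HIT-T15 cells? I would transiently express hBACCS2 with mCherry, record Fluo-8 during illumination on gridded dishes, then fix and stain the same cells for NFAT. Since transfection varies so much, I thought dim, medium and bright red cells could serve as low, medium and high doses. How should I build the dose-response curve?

A curve built from those three groups would have its dose axis backward. In HIT-T15 cells given hBACCS2 alone, Ca²⁺ responses fall as reporter brightness rises. Your high-dose group would receive the weaker stimulus, and you could conclude that Ca²⁺ keeps NFAT out of the nucleus. The first two steps below matter most.

1. Change the construct to hBACCS2-IRES-ORAI1-IRES-mCherry. The actuator opens Orai, and strongly expressing cells of this line have too little usable channel. With human ORAI1 made from the same transcript, many cells respond from the dim end to the bright end.

2. Define dose as each cell's measured Ca²⁺ response. Use mCherry to identify transfected cells, and let ΔF/F determine which expression levels give you a useful spread of stimuli.

3. Load the cells with 2.5 μM Fluo-8/AM in darkness, 24–36 h after transfection. Note the grid position and red intensity of each cell.

4. Record in Ringer's solution containing 2 mM CaCl₂ at room temperature, using 488 nm light at 0.2 Hz for both stimulation and imaging. Take ΔF/F at 100 s.

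5. Tally and exclude cells that start with high Ca²⁺ or exceed the dye's range. Retain nonresponders, which anchor the bottom of your curve.

6. Continue illumination for your NFAT assay interval, keeping it identical among dishes and saving the full Ca²⁺ traces. Fix, stain and relocate the cells. Process an unilluminated dish carrying the same construct to establish baseline NFAT localization.

7. Calculate the nuclear-to-cytoplasmic NFAT ratio for every retained cell, keeping track of which transfection it came from.

Build the final curve from the ORAI1 co-expressing cells, with measured ΔF/F on the horizontal axis and the NFAT ratio on the vertical axis.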